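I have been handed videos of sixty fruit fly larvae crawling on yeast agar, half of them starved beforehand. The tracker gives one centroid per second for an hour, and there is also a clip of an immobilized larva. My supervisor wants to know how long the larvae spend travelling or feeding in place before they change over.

I need a hidden Markov model, but Gaussian emissions worry me. Even after taking logs, one tracking jump could outweigh the switching penalty and cut a feeding bout in two. Student's t tails keep that frame's vote small.

I'll skip turning angle, which is noise when a larva barely moves. Instead, I'll set a reversal flag r = 1 when successive velocities have a negative dot product. I'll keep speed and acceleration, |v₂−v₁|/Δt, adding the velocities instead at reversals, since their correlation can mark dwelling. Both get asinh(value/noise), with noise from the immobilized larva.

With five degrees of freedom, my emission is proportional to pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5). Here p is the state's reversal probability, S is 0.6 times the covariance, and q = (x−μ)ᵀS⁻¹(x−μ).

I'll split a one-state fit into slower and faster copies, then iterate forward-backward and weighted-moment updates. Covariance stays shared and switching stays at Δt/τ, with τ = 86,400 s, until one final unconstrained pass.

Refitting time-shuffled frames should nearly abolish switching. I'll also vary τ before quoting any durations.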